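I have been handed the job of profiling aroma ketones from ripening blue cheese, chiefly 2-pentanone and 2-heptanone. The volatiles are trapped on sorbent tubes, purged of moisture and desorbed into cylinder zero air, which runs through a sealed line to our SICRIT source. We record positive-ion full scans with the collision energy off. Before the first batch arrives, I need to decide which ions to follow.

My instinct is to follow MH⁺ at 87 and 115, but this air is almost waterless. Switching to NO⁺ adducts would not rescue me. Proton transfer can still dominate, now from m/z 29, probably N₂H⁺. Subtracting nitrogen's proton affinity (494 kJ/mol) from a ketone's leaves roughly 320–350 kJ/mol, enough to break nearly every ion. Both ketones would give m/z 45, as though I had collisionally fragmented MH⁺. The mechanism is inferred, so I will check a blank for 29. Then I will add water-saturated air after the tubes, hold humidity steady and confirm MH⁺ with standards.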